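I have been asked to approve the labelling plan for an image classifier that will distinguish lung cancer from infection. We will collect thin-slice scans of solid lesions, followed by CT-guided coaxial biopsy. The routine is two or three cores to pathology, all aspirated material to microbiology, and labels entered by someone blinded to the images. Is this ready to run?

What catches my attention is that each specimen has been assigned one question, presumably the one it answers best. But being second best at a question doesn't make a specimen redundant. That depends on whether it gets the same cases wrong. If it doesn't, using only the winner leaves avoidable errors, all in the direction of missed disease.

Our cancer labels would rest entirely on cores. Patients whose cores failed would drop out, and those whose cores missed tumour could be labelled benign. We would then penalise the classifier for recognising real cancers.

I couldn't deduce from this that the aspirate would help, but in lung biopsy it does. A cell block made from it is the poorer cancer test, yet it picks up different cases, taking misses from about one in eight to about one in sixteen. The reason is unknown, and support comes from one centre's retrospective experience, so our gain may differ.

I'll request an amendment before we start. Once the cores are in formalin, the operator will aspirate through the introducer with a 10 mL syringe, just before removing it. Microbiology gets its agreed volumes unfixed, and the remainder goes into formalin for a cell block in every case. Either specimen showing malignancy earns a cancer label, while negative labels await confirmation by further testing or follow-up.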